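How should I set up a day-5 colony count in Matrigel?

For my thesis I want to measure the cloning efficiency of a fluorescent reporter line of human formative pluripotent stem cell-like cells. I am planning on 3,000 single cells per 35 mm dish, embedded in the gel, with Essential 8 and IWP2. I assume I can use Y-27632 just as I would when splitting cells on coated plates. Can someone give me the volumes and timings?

The most important change is to put 1% human serum albumin in with the Y-27632. The inhibitor by itself is the usual choice on coated plates, but thinly scattered single cells in Matrigel with Essential 8 and IWP2 die in spite of it. You could end up blaming your reporter for a problem with the medium. With albumin, survival is about as good as with CloneR, although nobody is sure why it helps.

To make 10 mL of seeding medium, dissolve 100 mg of the albumin in complete Essential 8 and pass it through a sterilising filter. Then add 10 µL each of 10 mM Y-27632 and 2 mM IWP2, for final concentrations of 10 µM and 2 µM. If you prefer, 10% CloneR replaces the albumin and Y-27632 together.

Suspend each dish's 3,000 cells in 100 µL of that medium and blend with an equal volume of Matrigel. After 30–60 minutes at 37°C, add 3 mL of seeding medium over the set gel.

Leave all supplements in for the full five days. Taking out the albumin after 24 hours is workable for routine culture, but it has not been shown to be better and is not the schedule for counting. IWP2 always stays, because it maintains colony shape and holds back mesodermal differentiation.

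On day 5, multiply the number of colonies by 100 and divide by the number of cells seeded to get your percentage.

Not every lab gets the same result, so check your reporter line by running triplicates with and without albumin, keeping everything else identical. Albumin is unnecessary if both do well. If both struggle, try CloneR and look again at dissociation, density and your Matrigel lot.

For your first run, make albumin plus Y-27632 the main condition and the inhibitor alone the comparison.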